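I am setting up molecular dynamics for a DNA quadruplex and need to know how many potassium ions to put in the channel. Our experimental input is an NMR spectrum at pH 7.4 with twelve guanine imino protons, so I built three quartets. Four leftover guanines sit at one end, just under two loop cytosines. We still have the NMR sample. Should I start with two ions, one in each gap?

Verify the layers first, since four quartets would call for three ions. If those cytosines pair, their protonation exchange could hide a quartet made from your leftover guanines, even in chilled samples. Have the existing tube titrated across pH 4.5–9.4, with several points below 6 and no reannealing. From the fullest spectrum, calculate layers as one conformer's Hoogsteen imino integral, in proton units, divided by four. This effect is sparsely documented and acid can change folds, so rebuild only if extra iminos appear while the aromatic pattern and conformer populations hold.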